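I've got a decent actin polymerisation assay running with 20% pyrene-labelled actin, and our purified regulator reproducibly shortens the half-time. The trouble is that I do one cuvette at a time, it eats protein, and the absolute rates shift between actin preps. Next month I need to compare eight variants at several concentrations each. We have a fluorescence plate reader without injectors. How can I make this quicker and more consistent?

Move to the plate reader, start reactions with a multichannel pipette, and express every result relative to wild type on the same plate. You don't need injectors if the reactions take several minutes.

1. Prepare one batch of gel-filtered actin for the whole comparison. Keep it on ice in G-buffer and use it within about two weeks, or snap-freeze aliquots, then thaw and ultracentrifuge them identically. Stray oligomers are a common cause of shifting rates.
2. Start with 2 µM actin in 50 µl, using black, non-binding, half-area 96-well plates. That takes about 4 µg per well. Labelling at 10% is usually enough, but keep 20% if the signal is weak.
3. Put the regulator and polymerisation salts in one row, matching storage buffer across wells. In another, convert the actin to its magnesium form for exactly two minutes with 0.2 mM EGTA and 50 µM MgCl2. Transfer and mix without bubbles, giving final concentrations of 50 mM KCl, 1 mM MgCl2 and 1 mM EGTA in your usual buffer.
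4. Run 8 to 12 wells at a time, reading every 10 to 15 seconds at about 365 nm excitation and 407 nm emission. Fix the temperature and set the gain on polymerised actin. Time the delay between mixing and the first read, and add it back.
5. Include actin alone and a reference wild-type concentration in every run. Test about six threefold dilutions per variant on three separate days, varying well positions.
6. Extract half-times and maximum slopes, normalise to those controls, and compare dose-response curves. Check that plateaus agree, since a shift can mean altered polymer mass or pyrene fluorescence.

Spend a day first confirming that a wild-type titration resembles your cuvette results. If you miss the start of the curve, lower the actin to 1 to 1.5 µM. Keep the cuvette for variants that still reach half-maximum in under a minute or so.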